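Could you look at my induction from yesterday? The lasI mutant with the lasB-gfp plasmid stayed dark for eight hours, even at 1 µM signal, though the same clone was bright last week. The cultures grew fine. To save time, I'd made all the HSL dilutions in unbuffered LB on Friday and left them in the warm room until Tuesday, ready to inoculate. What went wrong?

The HSL almost certainly hydrolyzed during those four days in the warm room. Its lactone ring opens in water, faster with warmth and rising pH, and the open form doesn't activate LasR. Your nominal 1 µM probably contained very little active signal by Tuesday, which fits normal growth and a clone that was bright last week.

Discard those dilutions and go back to your solvent stock, or make a new one at 10 mM in dry DMSO and keep small aliquots at −20 °C. Dilute it into medium just before inoculating, ideally using LB with 50 mM MOPS at pH 6.8 to 7.0. The buffer matters during the run too, because Pseudomonas makes LB alkaline as it grows. Acidification can close the ring again, but you couldn't trust the resulting concentrations, so the old tubes aren't worth rescuing.

For the repeat, start from a fresh colony under selection and run your usual series, including fresh 1 µM signal and a solvent control, with DMSO matched at about 0.1%. If you want confirmation, save a little of Friday's 1 µM medium and test it with and without a fresh 1 µM addition. If the old medium stays dark and the supplemented one lights up, you've shown that signal loss was the problem. Follow OD and fluorescence for the full eight hours, since lasB tends to come on as cultures get dense.

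Should fresh signal also fail, try a newly dissolved stock and restreak the reporter from the freezer on the right antibiotic. Adding 10% filtered supernatant from an early stationary wild-type culture gives you a positive control that doesn't depend on your synthetic HSL.

You can still do most of the preparation on Friday. Make the series as 1,000-fold concentrates in DMSO and freeze them, then dispense the buffered LB into labeled tubes. On the day, all you need to add is the antibiotic, 1 µL of concentrate per mL and the cells.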